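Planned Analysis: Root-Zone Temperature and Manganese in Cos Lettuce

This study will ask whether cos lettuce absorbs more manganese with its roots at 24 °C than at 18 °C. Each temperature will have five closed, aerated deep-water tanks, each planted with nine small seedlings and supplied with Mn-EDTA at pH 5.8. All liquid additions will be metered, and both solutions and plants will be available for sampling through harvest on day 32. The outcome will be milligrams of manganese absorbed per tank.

The natural first choice would be to subtract the manganese left in each tank from the amount supplied. We will not use that as the outcome. In closed, aerated deep-water lettuce, about half the supply is found in neither crop nor solution, and the subtraction gives about twice the plants' content. We cannot say in advance whether temperature alters that gap. If it does, a difference in solution loss could be mistaken for a difference in uptake.

The primary outcome will therefore come from tissue.

1. Three complete plants per tank will be separated into young leaves, mature leaves, stems and roots. Every part is needed, and mature leaves can carry two to six times the manganese concentration of young ones.
2. The parts will be dried at 80 °C to constant mass, weighed, and analyzed for manganese and potassium together with a reference material of known content.
3. Dry mass times concentration will be summed for each plant, and the plant mean multiplied by nine. No initial content will be deducted, because the seedlings are small.

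A supporting balance will be drawn up for both elements.

4. Starting, refill and final solutions will be analyzed, and concentrations multiplied by recorded volumes. Depletion will equal the starting amount plus all additions, including pH-control solution, less the amount remaining.
5. Where tissue content is within about 10% of depletion, we will describe depletion as a fair estimate at that temperature. A shortfall confined to manganese will be tabulated as unaccounted for, with no cause assigned. A mismatch in both elements will prompt a review of volume records and drying.

Should a tank's tissue samples be lost, its depletion will be listed separately as an upper bound. It will not be rescaled, since the missing share differs among systems from none to over half.

The temperature effect will be estimated from tissue-based uptake, with the tank as the replicate, and reported with a 95% confidence interval.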